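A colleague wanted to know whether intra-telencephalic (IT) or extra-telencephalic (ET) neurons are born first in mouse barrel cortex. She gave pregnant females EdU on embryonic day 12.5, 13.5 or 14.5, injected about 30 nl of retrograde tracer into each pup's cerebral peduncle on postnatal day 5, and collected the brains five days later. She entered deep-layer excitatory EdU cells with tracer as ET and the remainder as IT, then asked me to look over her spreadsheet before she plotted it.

Counts like these arise only from axons that take up tracer at the injection site. A small peduncle deposit mainly reaches neurons born on day 13.5 and labels almost none born on day 12.5. Her rule therefore makes nearly the whole earliest cohort IT, although it also lacks callosal labeling. The plot could put IT first, when deep IT production actually leans later than the traced ET peak.

I recommended new litters with positive IT labeling. She should saturate the corpus callosum on postnatal day 5, before transient IT axons are pruned, using about 460 nl of 0.5% fluorescent cholera toxin B at each of two sites. On day 10, she should count the opposite hemisphere, dividing tracer-positive excitatory EdU cells by all excitatory EdU cells for each layer and birth date.

Acceptable fills label most upper-layer neurons and roughly 30% in layers 5B and 6. Negative cells are only presumptive ET, since deep labeling may be incomplete. Some pups should also get a second color subcortically, with double-negative cells reported separately and tested for TLE4.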